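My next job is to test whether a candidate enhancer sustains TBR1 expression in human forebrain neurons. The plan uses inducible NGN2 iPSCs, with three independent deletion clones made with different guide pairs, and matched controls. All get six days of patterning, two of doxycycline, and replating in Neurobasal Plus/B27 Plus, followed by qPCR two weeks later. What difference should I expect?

Off-target editing is the obvious objection, but clones made with different guides are unlikely to share the same accident. I am less comfortable with assuming that the controls will stay the cell type we made. They change medium while their regional programme is still pliable, and at such times a supplement can shift the whole programme, including the gene being measured.

Here I know the direction. Plus given straight after induction drives these neurons posterior and lowers TBR1, although the retinoid explanation remains a guess. My controls would therefore start low. If the enhancer works only in forebrain cells, deleting it might make little further difference. As written, I should expect reduced TBR1 even in controls and possibly a narrowed gap, which could lead me to dismiss a real enhancer.

I'll amend the plan before predicting an effect size. Patterning stays where it is, finished before doxycycline. Every clone will be replated in standard Neurobasal with B27 minus vitamin A, fed retinoid-free on days two and five, and moved to Plus on day seven. I will interpret the deletions only if control wells at two weeks have little HOXA1 and around 80% of cells positive for FOXG1 and for TBR1.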